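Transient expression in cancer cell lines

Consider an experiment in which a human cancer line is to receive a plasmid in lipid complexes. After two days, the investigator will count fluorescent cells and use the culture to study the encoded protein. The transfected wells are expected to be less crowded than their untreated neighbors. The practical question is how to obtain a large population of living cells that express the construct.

The final count reflects both plasmid delivery and survival. In a sensitive line, lipofection can kill more than half the cells within two days, and much of this death is caspase-dependent apoptosis. Dead cells detach, so inspecting the monolayer understates the loss.

The pan-caspase inhibitor Q-VD-OPh prevents most of this apoptosis. It benefits both HeLa and AsPC-1 cells, and in HeLa can roughly triple the expressing fraction scored by microscopy, although gentler protocols may gain less.

A 50 mM stock in DMSO is diluted 500-fold into the growth medium, with matched solvent and untransfected wells as controls. At readout, floating and attached cells are pooled and assessed for dye exclusion and fluorescence. Yield is the product of total cell number, viable fraction, and positive fraction among viable cells.

The inhibitor is unsuitable for studying caspase-dependent processes, and signaling results need care because rescued cells may remain stressed. For routine expression in a line that lipofection kills, give 100 µM Q-VD-OPh 20 minutes before the complexes and keep it present for 48 hours.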